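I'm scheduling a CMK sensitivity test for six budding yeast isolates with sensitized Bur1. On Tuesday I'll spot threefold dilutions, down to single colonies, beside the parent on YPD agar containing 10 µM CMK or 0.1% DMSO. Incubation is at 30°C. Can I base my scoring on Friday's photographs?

Best answer: Reading days after one exposure is risky when the effect clears in between. Manganese tracing of mouse brain pathways has that problem, with some targets bright within hours and dim by the next day.

CMK can behave that way in liquid, where phosphorylation drops by 15 minutes and starts returning within a cell cycle, probably as new kinase outlasts free drug. Labs disagree about this, so it needs checking in liquid experiments.

You have dilute cells on agar, though, where this dose can block growth for days, probably because a few cells share a large reservoir. Score on Friday, once the controls have clear colonies. Pass isolates that grow on DMSO but poorly on CMK, provided the parent grows equally on both.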